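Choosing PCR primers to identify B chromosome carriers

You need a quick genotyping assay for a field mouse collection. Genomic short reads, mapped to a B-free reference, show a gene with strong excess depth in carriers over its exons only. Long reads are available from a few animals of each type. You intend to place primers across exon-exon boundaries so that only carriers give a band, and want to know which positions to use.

Confirm that those exon-exon junctions exist in carrier DNA before ordering primers. Complete copies also give exon-only excess when their introns are too divergent for short reads to map. Junction primers would then have no target, and carriers would score as negative.

1. Compare carrier and noncarrier long reads using a genomic aligner. Extra depth throughout the gene, with variants concentrated in introns, indicates complete copies.

2. In a separate run, give candidate long reads, including clipped and unmapped ones, to a splice-aware aligner such as GMAP. Default genomic settings can overlook retrocopies. Directly joined exons support one.

3. Design against the structure you find. For a retrocopy, span an observed junction. For a complete copy, target intronic sequence that distinguishes it from the ordinary gene, using a consensus of the copy's reads.

4. Check that the structure accounts for all alignments and appears in several carriers. Then test the primers on known carriers and noncarriers, with an internal amplification control.

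No divergence threshold for this mapping failure has been established. If the structure stays unresolved, choose another marker.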